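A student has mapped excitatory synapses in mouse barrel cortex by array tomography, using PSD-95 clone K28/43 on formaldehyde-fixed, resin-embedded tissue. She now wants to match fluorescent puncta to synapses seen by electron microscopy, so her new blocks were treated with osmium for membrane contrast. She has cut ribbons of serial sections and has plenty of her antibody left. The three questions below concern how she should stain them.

**1. What is the usual approach, and what is wrong with it?**

Most people would keep K28/43 and expect slightly dimmer staining. After osmium, however, this clone gives dense nonspecific labeling, so many puncta would not be synapses. A change in processing or tissue history can ruin one clone while sparing its siblings from the same immunization.

**2. What should she try first?**

She should screen K28/38, K28/74, K28/86 and K28/91, which tolerate osmium, on her new blocks. Protocol changes come later, because removing resin damages the ultrastructure she needs and weaker fixation can compromise other targets.

**3. How does she pick among them?**

She titrates each on serial 70 nm sections from several mice, co-labeling with synapsin and an independent PSD-95 antibody. True puncta usually span at least two sections, adjoin synapsin, and avoid nuclei and inhibitory synapses. Defining synapses with the reference marker, she ranks the clones on both sensitivity (synapses detected per unit volume) and specificity (synapses detected divided by all of that clone's puncta).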